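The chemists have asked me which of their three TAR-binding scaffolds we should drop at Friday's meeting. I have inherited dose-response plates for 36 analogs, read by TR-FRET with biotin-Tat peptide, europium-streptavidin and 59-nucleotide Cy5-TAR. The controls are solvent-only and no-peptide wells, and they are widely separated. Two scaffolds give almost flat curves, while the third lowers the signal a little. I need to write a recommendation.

A quick ranking would call two scaffolds inactive when this assay may be unable to show inhibition. Streptavidin can give Tat-TAR a large nonspecific signal, and long TAR keeps considerable signal without its bulge. None of my controls shows that anything can displace the peptide.

I will first add unlabeled wild-type partners, with unlabeled mutants alongside, and follow the 665/615 nm ratio. Only the wild types should lower it. I will also swap in labeled bulge-deleted RNA and tagged arginine-substituted peptide, each of which should approach the blank.

If the signal persists, these curves cannot justify dropping anything. Putting biotin on the RNA is unlikely to rescue them. I will rebuild with 50 nM FLAG-peptide, 50 nM short Cy5 hairpin and 2.5 nM europium anti-FLAG, accept the dimmer readout, and repeat the controls before rerunning the analogs and confirming by gel shift.

Our buffer might behave differently, since the evidence is narrow. On Friday I will recommend keeping all three scaffolds until I know.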